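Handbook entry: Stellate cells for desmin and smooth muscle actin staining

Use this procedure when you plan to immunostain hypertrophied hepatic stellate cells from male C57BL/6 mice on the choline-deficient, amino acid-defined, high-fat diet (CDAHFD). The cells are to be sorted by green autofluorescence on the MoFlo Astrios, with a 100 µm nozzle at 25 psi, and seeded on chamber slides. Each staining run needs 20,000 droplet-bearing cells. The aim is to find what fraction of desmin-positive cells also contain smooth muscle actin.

Bright green events come from two forms of cell: intact ones with discrete droplets, and opaque ones that fluoresce throughout the cytoplasm. The opaque form is probably dead or damaged, and a fluorescence purity check counts both. Although high side scatter suggests abundant droplets, only about a quarter of the highest-scatter cells emerge intact, against about half in the medium band. Your choice of band therefore determines what you stain.

1. Dissociate, run the density gradient and sort in one day, because taking two increases cell death.
2. Gate singlets and plot green fluorescence (488 nm excitation, 513/26 filter) against side scatter. Start with 561 nm scatter, which is meant to avoid droplet fluorescence but has no proven advantage over 488 nm.
3. Make the scatter axis linear. Judged only by eye, this spreads out the bright cells and reveals low-scatter ones that a logarithmic gate can miss.
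4. Cap side scatter to separate the medium band from the high band, and sort a small sample of each. Score intact and opaque cells under phase contrast with trypan blue, including a pre-sort aliquot. This is the essential check, because the cap sacrifices some intact cells and still admits many opaque ones.
5. Use those scores to troubleshoot. Try gentler sorting if opacity appears only afterwards, or gentler isolation if dead opaque cells were already present. Should the opaque cells be viable, collect them separately.
6. Count the recovered cells, because the sorter reports more events than it delivers. Divide the intact cells needed by both the recovery per event and this preparation's intact fraction, which varies widely. With 60% recovery and 55% intact, 20,000 cells require about 60,000 events.
7. Collect the medium band for staining if it is clearly more intact than the high band. Otherwise, collect the whole bright population.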